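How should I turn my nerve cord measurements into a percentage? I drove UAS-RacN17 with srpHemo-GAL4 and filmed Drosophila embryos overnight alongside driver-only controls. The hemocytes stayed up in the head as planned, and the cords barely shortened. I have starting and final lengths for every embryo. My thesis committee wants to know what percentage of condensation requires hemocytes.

Those lengths would overstate it. Your hemocytes are still secreting collagen IV, which now piles up in the head. Such embryos can herniate their guts, deform their cords and condense less than embryos with no hemocytes at all.

Eliminate the cells instead, using a serpent allele that prevents their formation or an early hemocyte driver with UAS-hid. Killing needs validation, so stain at stages 13–14 and again later, counting survivors everywhere, especially in the head. Leftover cells will probably make your estimate too low.

Film from stage 15 for about twelve hours with a GAL4-independent cord marker and age-matched siblings. Report how often herniation, kinking or severing occurs, and analyze those embryos separately. Calculate S = (initial length − final length)/initial length. Your percentage is 100 × [1 − S(depleted)/S(control)], and it covers all hemocyte functions, including corpse clearance.

The evidence for this bias comes from few embryos, so there is no correction factor for your existing movies. Imaging both genotypes together will let you check the gap yourself.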